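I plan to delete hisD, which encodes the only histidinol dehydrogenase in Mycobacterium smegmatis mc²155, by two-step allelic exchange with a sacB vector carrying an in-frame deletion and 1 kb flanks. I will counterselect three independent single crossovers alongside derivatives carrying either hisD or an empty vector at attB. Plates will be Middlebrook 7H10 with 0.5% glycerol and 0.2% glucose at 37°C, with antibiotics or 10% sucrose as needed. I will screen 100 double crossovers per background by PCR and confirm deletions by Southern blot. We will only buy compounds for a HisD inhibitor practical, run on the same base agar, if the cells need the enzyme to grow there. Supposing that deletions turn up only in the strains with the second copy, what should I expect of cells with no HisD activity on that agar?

Your agar gives these cells no histidine. The 7H10 base supplies glutamate and ammonium, and you are adding only glycerol and glucose as nutrients. HisD carries out the final oxidation of histidinol to histidine, and you have no second enzyme to do it, so a cell without that activity has neither an internal nor an external supply.

We should still ask whether something peculiar to the selection could remove a mutant that would otherwise grow. Ten percent sucrose is an osmotic stress as well as the substrate for SacB, and it will be absent from the practical. For a cell envelope mutant, that difference might matter a good deal. Here, taking away the sucrose cannot provide the missing amino acid. Similarly, the malachite green in 7H10 can be hard on weakened cells, especially without albumin, but it is present in both sets of plates and so belongs to the conditions you care about.

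The genetics covers the other likely explanations. An in-frame deletion should spare the downstream histidine genes, and recovering it when hisD alone is supplied at attB shows that they still work well enough. It also shows that your flanks can recombine to give the deletion. The empty vector accounts for effects of the integrase, the marker and the occupied attB site. With three independent single crossovers and 100 resolved colonies per background, bad luck is very unlikely, provided deletions are reasonably common in the complemented strains.

You could probably recover the mutant by adding histidine, so your result would not make hisD essential on every medium. But your purchase depends only on this agar. Stored histidine might allow a little residual division after activity is lost, though hardly enough to form a colony.

I would expect, with high confidence, that cells with no HisD activity will fail to grow on those plates. Whether a particular compound gets in and inhibits the enzyme is what the practical will test. Go ahead as planned, and if you see that pattern, buy the compounds.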